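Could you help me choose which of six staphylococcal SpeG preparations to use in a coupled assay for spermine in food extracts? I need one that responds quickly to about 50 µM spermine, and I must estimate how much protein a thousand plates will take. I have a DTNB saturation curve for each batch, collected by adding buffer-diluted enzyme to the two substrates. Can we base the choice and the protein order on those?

Scaling up from those curves is the natural move, but it could vastly inflate your order. SpeG diluted without polyamine can show around a thousandth of its primed efficiency, possibly because its allosteric site starts empty.

Remeasure the batches first. Hold each in 4 mM spermine, make working dilutions in 0.4 mM, and include the carryover in your concentrations. Let enzyme stand at every test concentration until its rate plateaus, then trigger turnover with acetyl-CoA at 1 mM final. The gain is uncertain, so include matched unprimed controls. Budget from the handling your finished assay can reproduce.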